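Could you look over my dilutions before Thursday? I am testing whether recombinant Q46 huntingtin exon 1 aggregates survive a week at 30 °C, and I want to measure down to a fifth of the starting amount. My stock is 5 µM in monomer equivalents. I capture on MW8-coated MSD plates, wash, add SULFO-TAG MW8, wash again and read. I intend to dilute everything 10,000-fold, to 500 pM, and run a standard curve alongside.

Heavy dilution causes trouble when these aggregates are read by MW8/MW8 TR-FRET, which needs more than roughly 40 nM. Your plates are washed and read by electrochemiluminescence, where this pair detects down to around 20 pM, so go ahead at 500 pM. A fifth of that is 100 pM, still several times the expected limit, and you remain below the nanomolar levels at which unaggregated protein begins to register. Dilute serially, include blanks, and interpolate from your standard curve as usual. That curve will also confirm the sensitivity on your instrument.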